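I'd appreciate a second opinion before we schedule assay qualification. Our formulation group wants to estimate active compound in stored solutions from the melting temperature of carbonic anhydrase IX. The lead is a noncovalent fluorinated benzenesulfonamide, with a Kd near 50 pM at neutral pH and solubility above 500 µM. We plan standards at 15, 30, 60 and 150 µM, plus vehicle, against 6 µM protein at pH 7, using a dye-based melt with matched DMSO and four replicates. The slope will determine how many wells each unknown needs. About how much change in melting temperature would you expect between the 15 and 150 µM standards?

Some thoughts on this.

The equilibrium calculation is the place to start. Melting temperature normally keeps rising beyond saturation because free ligand keeps favoring the folded state. At the midpoint, your standards leave about 12 and 147 µM free, and assuming an unfolding enthalpy of 600 to 800 kJ/mol, that gives roughly 3 to 4 °C. Solubility is ample, DMSO is matched, and even the lowest standard exceeds the protein, so precipitation, solvent effects and split transitions are unlikely to interfere.

But could ten times more compound be present without the melt registering it? The calculation requires binding and unfolding to equilibrate during the ramp. With a Kd of 50 pM and a plausible association rate of 100,000 to a million per molar per second, the complex lasts hours to days at room temperature. Heating will shorten that considerably, though possibly only to minutes, comparable to the time spent crossing the transition.

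Carbonic anhydrase melts also tend to be irreversible, and this complex should survive well past the temperature where free protein unfolds. If it denatures with ligand still bound, or unfolds after release before another molecule binds, extra compound buys almost nothing. Every standard would then report the thermal lifetime of the same saturated complex. Fast exchange at high temperature could preserve some slope, so I am only moderately confident that this kinetic limit wins.

My expectation is a large shift from vehicle but little further change from 15 to 150 µM, probably about 1 °C or less. A badly degraded sample could then look intact, however many wells you use. Before scheduling qualification, run one plate of your standards with added points from 1 to 10 µM. If the upper range is flat, dilute unknowns below the protein concentration and quantify from the relative sizes of the free and bound transitions.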